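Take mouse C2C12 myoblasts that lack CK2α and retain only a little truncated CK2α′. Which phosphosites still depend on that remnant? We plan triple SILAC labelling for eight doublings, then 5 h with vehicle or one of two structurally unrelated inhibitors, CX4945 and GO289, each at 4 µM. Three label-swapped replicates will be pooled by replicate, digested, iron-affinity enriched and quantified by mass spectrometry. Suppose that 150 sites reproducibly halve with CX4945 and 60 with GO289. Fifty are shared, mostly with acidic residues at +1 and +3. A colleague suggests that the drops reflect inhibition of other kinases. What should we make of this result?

Let's ask what separates treated cells from vehicle besides CK2 inhibition. Each drug has other targets, and at 4 µM CX4945 can inhibit DYRK and CLK kinases, so our colleague has a point about its longer list. Would comparing two drugs remove that error? Both could hit another kinase, since both occupy an ATP pocket. But to explain the overlap, that kinase would need to bind two unrelated scaffolds and also favour acidic residues at +1 and +3. That is CK2's signature, whereas DYRKs, CLKs and PIMs prefer proline or basic residues. A few indirect hits are plausible, but dozens are not.

We might also be seeing less protein, or a bias between isotope channels. Label swaps address the channel bias, and pooling makes digestion and enrichment losses common to all three conditions. Five hours could deplete a few short-lived proteins, which unenriched samples would reveal, but would hardly select for this motif.

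So we should read the shared acidic sites, most of the fifty, as very likely dependent on the truncated CK2α′, which evidently remains active. The 100 sites unique to CX4945 and the ten unique to GO289 stay unassigned, with off-target effects likely for many of the former. Our list is probably incomplete, because slowly dephosphorylated sites will not halve in five hours.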